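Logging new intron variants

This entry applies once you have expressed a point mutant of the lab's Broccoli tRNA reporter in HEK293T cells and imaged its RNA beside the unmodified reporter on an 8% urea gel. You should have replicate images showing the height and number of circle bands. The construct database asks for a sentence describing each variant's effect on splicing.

1. Enter any shift or doublet as "cause undetermined," without proposing altered cleavage. Residual folding in urea can separate circles of equal length.
2. Perform divergent RT-PCR on variant and control, and sequence several clones of each, since pooled reads can conceal minority junctions.
3. Compare the reads with each precursor, because extra exon bases or absent intron bases identify changed boundaries.
4. If junctions are identical, enter "no splice-site change detected." List shape or modification only as possibilities, since neither has been demonstrated. Repeat for every shifted variant, as some may really move a cut.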